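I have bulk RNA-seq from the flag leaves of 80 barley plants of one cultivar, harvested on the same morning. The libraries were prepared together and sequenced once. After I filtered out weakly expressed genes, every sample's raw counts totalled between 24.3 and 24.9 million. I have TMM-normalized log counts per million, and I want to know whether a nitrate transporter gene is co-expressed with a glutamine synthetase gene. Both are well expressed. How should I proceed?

Counts like these come from sampling reads out of each library, so they reflect both transcript abundance and the total number of reads obtained. Scaling handles that total with one factor per sample. When totals differ substantially, genes whose counts do not follow them proportionally retain a trend with library size. Such trends can manufacture or mask a correlation, and they call for gene-wise testing and correction.

Your raw totals, however, differ by less than 3%. There is practically no variation in library size for either gene to follow, so your TMM values are suitable as they stand.

Plot one gene's log expression against the other's, and check that a few unusual plants are not driving the pattern. Calculate Spearman's correlation across all 80 plants. For a 95% confidence interval, resample whole plants with replacement 2,000 times, recalculate the coefficient each time, and take the 2.5th and 97.5th percentiles.

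Report the coefficient and interval with the plot. Describe any association as co-expression in whole leaves, since it does not establish that one gene regulates the other.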